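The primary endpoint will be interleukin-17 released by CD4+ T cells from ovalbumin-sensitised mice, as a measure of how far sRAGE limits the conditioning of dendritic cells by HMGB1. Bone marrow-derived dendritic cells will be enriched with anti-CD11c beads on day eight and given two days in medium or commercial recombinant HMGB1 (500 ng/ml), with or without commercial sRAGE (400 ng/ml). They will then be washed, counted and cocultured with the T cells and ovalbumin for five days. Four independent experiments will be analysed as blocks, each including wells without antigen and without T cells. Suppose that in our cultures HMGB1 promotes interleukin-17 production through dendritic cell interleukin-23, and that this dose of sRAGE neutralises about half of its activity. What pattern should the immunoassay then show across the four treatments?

The immunoassay responds to interleukin-17 accumulated in the supernatant, whatever prompted its release. Washing removes most free HMGB1 and sRAGE, making direct effects on T cells unlikely, while counting equalises dendritic cell input. Wells without antigen or T cells reveal background production.

Endotoxin in either protein could give the same signal by inducing interleukin-23. However, typical commercial limits of 0.1 to 1 EU per microgram imply at most roughly 5 to 50 pg/ml per protein, well below usual maturation doses. The upper end could add some stimulation, so the lot certificates matter, but it is unlikely to reorder the groups. If HMGB1 were inactive and endotoxin responsible, little specific reversal by sRAGE would be expected, and contaminated sRAGE would raise the signal on its own. Here, HMGB1 activity and its partial neutralisation are given.

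Interleukin-17 should therefore be highest with HMGB1 alone, intermediate with HMGB1 plus sRAGE, and lowest with medium or sRAGE alone, which should be similar and show a baseline ovalbumin recall response. The combination should lose roughly half of the increase above that baseline, although a nonlinear response could shift it from the exact midpoint. Wells without antigen or T cells should remain near background.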